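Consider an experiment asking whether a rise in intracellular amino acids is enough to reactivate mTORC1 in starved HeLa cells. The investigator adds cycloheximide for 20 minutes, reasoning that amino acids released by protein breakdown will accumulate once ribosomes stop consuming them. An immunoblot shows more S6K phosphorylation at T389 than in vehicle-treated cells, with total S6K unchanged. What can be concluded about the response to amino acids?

So far, the blot establishes only a response to translation inhibition. Degradation continues after synthesis stops, and one vulnerable protein is NPRL2, which belongs to the mTORC1-suppressing complex GATOR1. Its surviving fraction is 2^(−time/half-life), so a 15-minute half-life would leave about 40% at harvest. That estimate rests on overexpressed, tagged protein, and how much the loss contributes to activation is unknown.

The sounder experiment leaves translation running. Remove amino acids for 50 minutes, then replenish them to normal medium levels with a warm, neutral mixture that includes glutamine. Keep glucose and any dialyzed serum unchanged. Lyse 10 minutes later and compare phospho-T389 per total S6K with that of mock-treated starved cells.

Where the inhibitor is essential, follow NPRL2, intracellular amino acids and phosphorylation at 0, 5, 10, 15 and 30 minutes, with vehicle controls and an antibody checked on depleted cells. An amino acid explanation gains support if amino acids and phosphorylation climb before NPRL2 drops, although other short-lived inhibitors, including REDD1, remain possible contributors.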